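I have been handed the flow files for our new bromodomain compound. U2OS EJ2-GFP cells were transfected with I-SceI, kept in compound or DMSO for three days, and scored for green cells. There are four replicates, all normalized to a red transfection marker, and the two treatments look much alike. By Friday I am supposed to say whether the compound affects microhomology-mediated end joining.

These counts combine cells that repaired an I-SceI cut with cells that are green for other reasons. If our compound enlarges the second group, it could hide a shrinking first group, however many replicates I average. So I need compound and DMSO wells without I-SceI, at matching dose and duration. Many drugs leave background alone, in which case my comparison stands. If it rises appreciably, I will call the result confounded, since subtraction assumes the signals add. Then I will remeasure with pre-cut, non-replicating reporter plasmids, normalized to intact plasmids under each treatment.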